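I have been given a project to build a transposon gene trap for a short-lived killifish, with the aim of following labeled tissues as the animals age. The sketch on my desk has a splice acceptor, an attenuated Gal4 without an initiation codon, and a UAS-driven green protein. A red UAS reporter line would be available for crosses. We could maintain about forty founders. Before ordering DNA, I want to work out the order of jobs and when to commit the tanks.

The activator needs settling before anything goes into a tank. In a zebrafish Tol2 trap with 14xUAS, Gal4-VP16 gives about one line per seven preselected founders, and attenuated Gal4-FF manages a third of that at best. At those rates, forty founders would mean five or six lines against two or fewer, possibly none. My bet is that FF just doesn't push the reporter hard enough for traps to be seen. It might be feeble as a fusion made at native levels, or unstable fusions or a cloning fault might leave too little working protein. I suspect killifish will behave similarly, and embryos offer a cheap way to check.

1. I will order two vectors differing only in the activator, with Gal4-VP16 as the default, and sequence both.

2. I will inject each at the one-cell stage, with and without transposase mRNA. The zebrafish recipe of 25 pg of plasmid and 25 pg of mRNA is my starting point, to be adjusted for survival.

3. I will image all four groups together at a stage comparable to a three-day zebrafish, without touching the settings. Embryos lacking transposase need to be dark.

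4. I will compare brightness in the two transposase groups. A few glowing cells won't persuade me that a vector can support a screen. If the attenuated one is plainly dimmer, my first try is Gal4-VP16.

5. I will raise the brightest 20–30% of survivors from the chosen vector.

6. I will cross founders to the red reporter. Two colors indicate a gene trap, while green alone points to an enhancer acting directly on my reporter.

7. I will follow carriers and noncarrier siblings for growth and lifespan. Very bright zebrafish VP16 lines can look fine as larvae, but that would not clear them for an aging study.

Both plasmids go on the order, and the tanks go to Gal4-VP16 unless the weaker version matches it.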